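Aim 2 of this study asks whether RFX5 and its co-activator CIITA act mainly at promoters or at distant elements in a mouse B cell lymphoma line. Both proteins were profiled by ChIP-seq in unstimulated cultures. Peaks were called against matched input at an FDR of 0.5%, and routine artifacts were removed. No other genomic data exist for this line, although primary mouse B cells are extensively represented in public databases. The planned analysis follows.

Conventionally, all significant peaks would be classified by distance to genes, but this would overstate distal binding. For proteins that occupy accessible DNA, a quarter or more of significant calls can fall in closed chromatin. Such calls are predominantly distal and seldom validate.

Our primary analysis will therefore include only peaks whose strongest 250 bp window directly overlaps a DNase-sensitive region from primary mouse B cells. The shared lineage makes this a suitable stand-in for our line. One rule will govern both proteins, and excluded peaks will be stored.

We will report exclusions separately for promoter peaks, centered within 500 bp of a transcription start site, and distal peaks. Heavy losses will prompt a review of antibody quality and map suitability.

Some true sites will be sacrificed, and the evidence on how many is limited. We will accordingly test 12 random regions each from included peaks, excluded peaks, and peak-free accessible DNA by qPCR in two independent ChIPs. If excluded peaks frequently reach twofold enrichment over negative controls, we will revisit the rule.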